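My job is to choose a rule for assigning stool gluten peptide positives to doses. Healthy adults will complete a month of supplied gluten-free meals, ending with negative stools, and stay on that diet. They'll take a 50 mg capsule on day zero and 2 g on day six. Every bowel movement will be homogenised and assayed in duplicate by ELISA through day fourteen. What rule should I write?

Missing a patch of peptide is the familiar worry, but complete, homogenised collections answer that. What makes me pause is having successive doses in one person, since stop-start excretion lets the first masquerade as the second. Gram doses of gluten can resurface after negative days, a week or more later, looking like a fresh small dose.

For that confusion, the earlier dose's window must still be open. Here the earlier dose is 50 mg, whose provisional window in healthy adults closes at three days. Six days comfortably exceeds the recommended four.

The ordinary rule will do. I'll assign positives from 0.5–3 days to the 50 mg, and those from half a day after the second dose onward to the 2 g.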